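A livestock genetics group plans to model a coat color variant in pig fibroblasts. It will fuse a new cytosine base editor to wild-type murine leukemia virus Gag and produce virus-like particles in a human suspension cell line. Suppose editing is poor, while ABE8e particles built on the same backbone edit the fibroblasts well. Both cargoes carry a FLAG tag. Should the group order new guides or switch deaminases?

Which option comes first? Neither does. Native Gag coding can limit editor supply in human producers, even when another cargo works. Blot parallel preparations of both cargoes for FLAG and p30.

Would recoding Gag cure a shortage? It might. It helps AncBE4max fusions made in Gesicle 293T cells, but this cargo and line need their own test.

What should the group do with the blot? If p30 is low, fix production. If content is similar, test editor and guide by plasmid. If FLAG per p30 is low, try human-codon-optimizing the fusion's Gag, with the native version as control.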